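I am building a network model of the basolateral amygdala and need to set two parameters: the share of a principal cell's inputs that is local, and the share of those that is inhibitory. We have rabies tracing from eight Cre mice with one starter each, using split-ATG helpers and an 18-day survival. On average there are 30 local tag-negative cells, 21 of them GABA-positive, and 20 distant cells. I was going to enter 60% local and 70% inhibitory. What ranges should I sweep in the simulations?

Both central values need checking before you choose ranges. Without Cre, even split-ATG helpers can express enough TVA to let properly pseudotyped rabies in, with too little tag to detect. Such cells cluster near the injection and could make up much of your 30, building spurious local inhibition into the model.

1. Most importantly, measure this in several no-Cre mice. Match virus batches, doses, coordinates, section sampling and the 18-day survival, since labelling accumulates. Another laboratory's figure will not substitute.

2. Count local cells in each control (B). In each experimental brain, count local cells excluding the starter (L), GABA-positive local cells (C) and distant cells (D). Confirm that controls have no distant labelling, and compare the spatial spread between groups.

3. Calculate R = (mean L − mean B)/mean D, leaving D untouched. If R is positive, your local share is R/(1 + R). Bootstrap animals in both groups for an approximate interval. Avoid logarithms, because corrected counts can be zero or negative.

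4. Using the highest control count, Bmax, calculate (L − Bmax)/D for each brain. Where L does not exceed Bmax, keep the brain and report its local labelling as indistinguishable from background.

5. Where L exceeds Bmax, test inhibitory dominance by charging all background to that class: (C − Bmax)/(L − Bmax). If Bmax were 15, a brain with your average counts would drop from 70% to 6/15, or 40% inhibitory, and from 60% to 15/35, or 43% local. Neither majority would be secure.

6. Sweep ranges covering the bootstrap interval and these stress-test values. Report raw, control and corrected numbers, and trust only model behaviour that persists throughout.

The largest of a few controls is not a strict ceiling, and subtraction cannot tell you which cells are real partners. Tracing also samples a small, possibly biased fraction of inputs, so these parameters remain approximate. Without controls, treat 60% as an upper estimate of the local share of transsynaptic labelling.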